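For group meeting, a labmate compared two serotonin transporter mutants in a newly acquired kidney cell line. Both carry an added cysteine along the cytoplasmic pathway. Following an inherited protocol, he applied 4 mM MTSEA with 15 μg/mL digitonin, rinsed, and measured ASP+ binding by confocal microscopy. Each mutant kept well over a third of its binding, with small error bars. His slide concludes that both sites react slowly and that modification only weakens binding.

Neither conclusion follows yet, because the digitonin dose has never been checked in this line. Any transporter the reagent fails to reach binds normally, making modification look both mild and slow. MTSEA's nominal permeability is no safeguard, even at 4 mM, and small error bars demonstrate only repeatability.

His choice of binding is sound, since leaky cells cannot sustain uptake. He should use 10 μM ASP+, quantify only the cell outline, and subtract what remains in 10 μM fluoxetine.

The essential repair is a grid. Along one axis, digitonin should run from none to beyond 25 μg/mL. Along the other, MTSEA should run from 1 μM to 5 mM, applied for five minutes and washed away. Every detergent level needs its own reagent-free reference, or signal lost to digitonin will be mistaken for inhibition.

He should then pick the first level at which further detergent adds no inhibition and binding is still healthy. In cells given only that detergent, he should look for almost no APP+ accumulation and for more than about half the ASP+ signal, restricted to the membrane. That guide comes from a single site and cell line, so his own grid must decide. He can argue that modified protein still binds only if inhibition flattens along both axes before reaching completion.

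Next he should treat the parent construct under the chosen conditions. It may lose some binding, but a reaction around two orders of magnitude slower can be neglected. Rates then follow from k = ln(2)/(t × IC50), using seconds and molar concentration.

To ask whether either site responds to conformation, he can supply ligands or different ions during the MTSEA step alone and read all samples in one buffer. Quicker modification would point to a more open pathway. None of these outcomes would establish that either residue touches serotonin.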